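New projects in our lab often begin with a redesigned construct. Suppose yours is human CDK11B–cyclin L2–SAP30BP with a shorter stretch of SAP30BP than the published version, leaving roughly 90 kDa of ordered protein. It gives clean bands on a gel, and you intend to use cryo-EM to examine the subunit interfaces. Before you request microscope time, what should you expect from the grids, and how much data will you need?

1. Expect that views may be missing. The published complex can lie overwhelmingly one way on ordinary grids, for unknown reasons. Your new boundaries could change both that bias and the response to additives.
2. Request a few hours of screening before the main booking. Clean bands and handsome class averages cannot guarantee that Fourier space is filled.
3. From one batch, on one day, freeze at least two plain grids and two matching grids containing 200 µM of the exact published 21-residue cryo-peptide. The pairing matters because good maps from that recipe may owe much to grid selection and processing.
4. Take about 500 movies from each, in comparable ice, and refine in 3D. Compare angular plots and directional Fourier shell correlation using equal particle counts, to keep the test fair.
5. Allow for over ten thousand movies and extra classification, since the original construct can need both to recover rare views.
6. Book the run on plain grids if coverage suffices, or peptide grids if only they pass. If both fail, try tilting, detergent, a support film or different boundaries.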